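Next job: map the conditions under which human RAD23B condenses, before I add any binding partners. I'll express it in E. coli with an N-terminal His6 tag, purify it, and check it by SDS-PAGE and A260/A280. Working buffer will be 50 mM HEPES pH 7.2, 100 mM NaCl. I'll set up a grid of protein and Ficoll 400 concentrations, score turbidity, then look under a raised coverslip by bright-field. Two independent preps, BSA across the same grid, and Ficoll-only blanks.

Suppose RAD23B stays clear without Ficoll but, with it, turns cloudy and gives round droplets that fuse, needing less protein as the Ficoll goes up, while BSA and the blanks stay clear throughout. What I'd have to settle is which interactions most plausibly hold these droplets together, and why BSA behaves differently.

RAD23B has a ubiquitin-like (UBL) domain and two ubiquitin-associated (UBA) domains joined by long flexible linkers. The UBL binds weakly to the UBAs, and those contacts can form between molecules as well as within one, so the protein is already multivalent.

Could the His6 tag supply the attraction instead? It would need appreciable charge or metal ions to bridge tags. Histidine's pKa is around 6, so the tag is mostly neutral at pH 7.2, and the buffer has no added nickel or zinc. Six such residues on roughly 400 are an unlikely driver.

Round, fusing droplets indicate liquid-like phase separation, most plausibly through intermolecular UBL–UBA contacts, perhaps helped by the linkers. Ficoll favors these weak associations through excluded volume, which explains the falling protein threshold. BSA experiences the same crowding, but it is a compact, negatively charged globule without comparable tethered binding modules, so it stays dissolved.

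I'll take UBL–UBA networking as the working model. It predicts that deleting the UBL or the UBAs will raise the threshold or abolish droplets.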